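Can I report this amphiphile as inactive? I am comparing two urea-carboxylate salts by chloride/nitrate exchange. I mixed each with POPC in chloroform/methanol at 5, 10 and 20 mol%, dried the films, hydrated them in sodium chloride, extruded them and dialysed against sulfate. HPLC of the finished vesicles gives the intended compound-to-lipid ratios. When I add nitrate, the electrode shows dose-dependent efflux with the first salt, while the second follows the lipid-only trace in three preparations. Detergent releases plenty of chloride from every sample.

Yes, you can report no detectable transport over that range.

A flat trace from a self-associating amphiphile deserves suspicion when the compound was added to finished vesicles from a water stock. Some such salts show nothing by that route but work from DMSO. The evidence is limited and mixed, so people dosing that way should compare stock solvents in their own assay. Your compounds went in with the lipid, however, and you measured them in the finished vesicles. There was no aqueous delivery step to fail, so you have no need for a DMSO retest.

Finish the analysis in the normal way.

1. Convert the electrode potentials to chloride concentrations using your calibration, and take the nitrate addition as time zero.

2. Calculate percentage efflux as 100 × (Ct − C0)/(Cfinal − C0). Here Ct is the concentration at time t, C0 is the starting concentration, and Cfinal is the concentration after detergent.

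3. Read every trace at the same time, such as 270 seconds, and subtract the value for lipid-only vesicles given the same nitrate addition.

4. Calculate the mean and confidence interval at each loading, treating the three preparations as your replicates. For the second salt, the upper end of that interval shows how much transport could have gone unnoticed.

5. Plot efflux against loading for both salts. If you want a potency for the first, add enough loadings to define the curve on both sides of 50% efflux, and fit the Hill equation. Leave the second unfitted, because a flat response cannot define a potency.

6. State the lipid, buffers, incorporation procedure and measured loadings alongside the results.

Your first salt shows that the assay detects exchange, and the detergent endpoints show that chloride was available for release. You can write that the second salt gave no detectable chloride/nitrate exchange when preincorporated into POPC at up to 20 mol%.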